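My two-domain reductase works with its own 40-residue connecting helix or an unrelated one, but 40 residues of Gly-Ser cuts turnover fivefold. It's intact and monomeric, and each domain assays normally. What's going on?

The helix is probably acting as a rigid spacer that positions the domains for electron transfer. An unrelated helix works, so specific side chains are unlikely to matter, and normal activity in each domain points to the step between them. Equal residue counts don't give equal reach: 40 helical residues span about 6 nm, whereas a Gly-Ser chain that long typically has its ends only 3 to 4 nm apart, with little control over orientation.

There are three versions of this worth separating:

1. The domains have too much freedom and spend less time in a productive arrangement. This is my best bet. Restoring part of the helix should recover activity, while changing the flexible length should help little.

2. The flexible linker holds them at the wrong average distance. Try 20, 40 and 60 residues of Gly-Ser. Improvement on shortening suggests that encounters were too rare, while improvement on lengthening suggests inadequate reach.

3. Electrons are leaking to oxygen, perhaps as a consequence of slower transfer. If you measured turnover as product formation, compare that with NAD(P)H consumption and check for peroxide. Normal consumption with little product indicates uncoupling, for which I'd also restore the helix.

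I'd do the coupling measurement first, since it needs no cloning, then compare the flexible series with a helical linker carrying a short flexible hinge. Check that turnover per enzyme stays constant over a tenfold concentration range, because a rise would suggest transfer between molecules. If the cofactors have usable spectra, stopped-flow can test the interdomain step directly: reduction of the first should be normal and onward transfer slow.

To distinguish orientation from distance, insert one to four alanines into the middle of the working helix. Each adds about 100 degrees of rotation but only 0.15 nm, so activity that falls and recovers around three or four residues implicates orientation.

If you just need a working enzyme, keep either helix.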